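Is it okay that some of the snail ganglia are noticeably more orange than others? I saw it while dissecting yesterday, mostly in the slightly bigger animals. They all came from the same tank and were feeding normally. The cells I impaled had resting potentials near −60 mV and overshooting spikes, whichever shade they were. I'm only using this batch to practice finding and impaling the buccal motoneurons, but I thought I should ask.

Yes, that's normal. The orange comes largely from carotenoid pigments in the neurons, which come from the diet and tend to build up with age, so bigger snails often have more deeply colored ganglia even in the same tank. Resting potentials near −60 mV and overshooting spikes in both shades tell you the cells are healthy, so use them all.

The pigment is actually handy for practice, because it makes cell outlines easier to see. Light the ganglia from the side and sketch the large somata relative to the commissure and nerve roots. Use position, size and firing pattern to identify cells, since shade varies between animals.

Bigger snails may have a tougher sheath. If electrodes start bending or breaking, pin the ganglia a little tauter and soften the sheath with a brief protease treatment, then rinse well.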